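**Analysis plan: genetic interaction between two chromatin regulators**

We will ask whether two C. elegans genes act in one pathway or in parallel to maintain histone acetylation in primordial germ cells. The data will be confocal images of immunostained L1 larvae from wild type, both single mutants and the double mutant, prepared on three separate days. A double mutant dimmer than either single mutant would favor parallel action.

**Sample eligibility.** The interaction is interpretable only if all genotypes admit antibody comparably. Pronase requirements vary unpredictably, roughly fourfold from 7 minutes upward, without any recognized cuticle defect. Under a uniform incubation, a slowly digesting double mutant could mimic enhancement.

Each tube will therefore be inspected every few minutes and stopped with serum-supplemented L-15 when fragments and single cells first increase. Its duration will be recorded. All four strains will be piloted, with an independently built double mutant held in reserve.

**Exclusions.** Unstained preparations that were intact at 30 minutes will count as technical failures and will never be entered as zeros. Scored animals must show somatic staining.

**Outcome.** Within one image slice, we will calculate mean germ nucleus fluorescence divided by mean fluorescence of the nearest somatic nucleus, then average per worm. The double mutant will be compared with each single mutant, accounting for preparation day. This assumes somatic acetylation is independent of genotype.

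**Sensitivity check.** Because digestion's effect on staining has not been systematically tested, we will plot ratios against duration within each strain before inferring a pathway.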